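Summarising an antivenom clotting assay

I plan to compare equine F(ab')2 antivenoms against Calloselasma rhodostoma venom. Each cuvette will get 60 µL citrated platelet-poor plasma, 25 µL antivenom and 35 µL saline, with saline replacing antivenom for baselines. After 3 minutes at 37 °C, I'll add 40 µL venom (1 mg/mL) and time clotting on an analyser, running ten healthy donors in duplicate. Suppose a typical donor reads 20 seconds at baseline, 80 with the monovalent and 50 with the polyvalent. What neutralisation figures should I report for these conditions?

Antivenom makes up 25 µL of each 160 µL reaction, about 16%, so it is worth asking whether the preparation itself could slow clotting. Saline replaces it in the baselines, so plasma dilution and venom concentration (250 µg/mL) are matched. That leaves its protein and excipients, which might shift clotting modestly. However, F(ab')2 is not an anticoagulant, and this venom's thrombin-like enzyme cleaves fibrinogen directly, bypassing most of the cascade. A nonspecific effect is very unlikely to turn 20 seconds into 50 or 80, so you can read these delays as neutralisation.

For your typical donor, report the times and these figures:

- The monovalent gives a clotting time 4.0 times baseline, a prolongation of 60 seconds or 300%.
- The polyvalent gives a clotting time 2.5 times baseline, a prolongation of 30 seconds or 150%.

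If you want percentage inhibition, define it as 100 × (1 − baseline time/antivenom time), which gives **75% for the monovalent and 60% for the polyvalent**. These are reductions in clotting rate, since clotting time need not be inversely proportional to the amount of active venom.

Average the duplicates, calculate each donor's figures against their own baseline, and report means with confidence intervals, comparing the antivenoms as ten pairs. At 25 µL antivenom per 40 µg venom, both partly neutralise the clotting activity, and the monovalent is more effective per volume.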